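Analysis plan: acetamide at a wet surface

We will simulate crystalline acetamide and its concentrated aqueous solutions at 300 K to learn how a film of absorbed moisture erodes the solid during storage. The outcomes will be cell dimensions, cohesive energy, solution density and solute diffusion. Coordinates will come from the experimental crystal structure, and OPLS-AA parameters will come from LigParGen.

Generated and tabulated OPLS-AA will be treated as separate candidates. For urea they are effectively different force fields: LigParGen's version gives overly dense solutions and can lose crystalline order, although support for the latter is limited to a single look at the packing. It isn't known whether acetamide shares this behavior, and LigParGen has served for other small organics.

Each complete parameter set will first undergo about 10 ns of crystal dynamics at 300 K and 1 atm with independently scaling axes. We will inspect the trajectory and require the experimental molecular arrangement, together with steady cell lengths near measured values. Minimized dimensions and cohesive energy will not qualify a model, since both can look acceptable for one whose lattice disintegrates. Should both candidates fail, we will audit the setup and try a further force field.

Passing models will then be compared with experimental solution densities and diffusion coefficients. The wet surface will be simulated only with a model that retains the lattice and adequately reproduces both solution properties.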